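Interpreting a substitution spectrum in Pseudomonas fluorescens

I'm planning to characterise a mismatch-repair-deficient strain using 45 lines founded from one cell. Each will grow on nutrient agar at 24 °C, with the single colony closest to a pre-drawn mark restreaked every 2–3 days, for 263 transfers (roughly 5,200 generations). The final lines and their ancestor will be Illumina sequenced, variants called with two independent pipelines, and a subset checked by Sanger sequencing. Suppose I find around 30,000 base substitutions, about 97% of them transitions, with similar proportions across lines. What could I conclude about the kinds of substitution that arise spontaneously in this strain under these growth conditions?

You could conclude that spontaneous base substitutions in this strain, growing on nutrient agar at 24 °C, are overwhelmingly transitions, outnumbering transversions by about 32 to 1. With 30,000 events and agreement among independent lines, that proportion is very well determined.

The main question is whether selection during colony growth makes the mutations you recover differ from those that arose. Each transfer allows about 20 generations, after which the line passes through a single cell chosen by position. This keeps the effective population size at roughly ten, so drift dominates for all but mutations with fitness effects of around 10% or more. Lethal and severely harmful changes will be lost, but they are a small minority of substitutions and include both transitions and transversions. Even if a tenth of all substitutions were lost, and every one of those were a transversion, transitions would still make up about 87% of the original total. Any realistic shift is far smaller.

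The result also makes mechanistic sense. Replication errors that escape proofreading are largely transition mispairs, such as G with T, which mismatch repair normally removes efficiently. Your spectrum therefore mainly reflects the errors left when that repair is absent.

You can go on to divide the calls into the six substitution classes, normalising each to the number of G:C or A:T sites, to see which base pairs are more mutable.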